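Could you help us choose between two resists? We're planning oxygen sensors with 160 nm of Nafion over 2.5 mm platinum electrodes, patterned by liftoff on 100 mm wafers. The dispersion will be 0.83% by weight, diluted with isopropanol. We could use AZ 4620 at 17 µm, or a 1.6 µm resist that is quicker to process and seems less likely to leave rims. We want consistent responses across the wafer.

Both heights look generous beside the dry film, but you are depositing something that starts hundreds of times deeper. With coatings like that, timing probably decides the outcome. An edge uncovered early lets the fluid draw apart into separate pools, while one uncovered late is liable to have a solid web across it.

At about 0.3% solids by volume, your film amounts to a little over 50 µm of liquid. On that rough picture, the 17 µm wall appears with a third of the liquid left, and the 1.6 µm wall with only 3% left. Choosing the low wall to avoid rims could cost you pieces of the pads, and uneven coverage would show up as scatter between sensors.

Take the 17 µm resist. For spun Nafion, about a hundred times the dry thickness is the sensible first choice, since deep wells help keep the pads apart. It has worked at your feature size, though experience is narrow and the thin option hasn't been shown to fail. Spin for 3–10 seconds at 750–1000 rpm, give it 20 minutes at 120 °C, and work out the strip on a coupon. Profile the rims there, and if you see bridges, cut the amount of Nafion first and keep the tall walls.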